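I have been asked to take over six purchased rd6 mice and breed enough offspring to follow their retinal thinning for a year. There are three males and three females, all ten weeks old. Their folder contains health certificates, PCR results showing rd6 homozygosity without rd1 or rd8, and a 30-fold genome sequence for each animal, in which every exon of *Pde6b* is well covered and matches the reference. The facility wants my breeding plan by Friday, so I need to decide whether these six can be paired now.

My first question is whether anything besides MFRP loss could drive the thinning. Commercial rd6 stock can harbor *Pde6b* rd10, and that becomes a problem when founders have been cleared only by the usual assays. An rd1 test aimed at exon 7 says nothing about c.1678C>T in exon 13. Two unrecognized carriers would give me roughly one pup in four with no detectable outer nuclear layer at six weeks. If the PCR results were all I had, I would sequence that exon before pairing anyone.

However, each of these six has its own genome sequence, and *Pde6b* matches the reference across all its exons. That includes exon 13, at a depth that would show a heterozygote. None of them has rd10 to pass on, and a Sanger reaction would only read the same base again.

I will set up the three pairs this week, archive their DNA, and keep the ordinary imaging schedule, starting with OCT of the first litters at four and six weeks. The plan can go to the facility today.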